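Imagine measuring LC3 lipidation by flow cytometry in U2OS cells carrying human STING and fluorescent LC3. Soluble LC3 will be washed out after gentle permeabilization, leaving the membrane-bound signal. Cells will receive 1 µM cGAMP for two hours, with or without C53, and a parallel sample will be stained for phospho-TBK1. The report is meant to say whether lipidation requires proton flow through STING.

Ordinarily both compounds go in together, but that keeps STING from the Golgi, and phospho-TBK1 can miss it. Most LC3 puncta form after Golgi exit, so roughly:

Induced signal = STING reaching post-Golgi vesicles × lipidation per unit delivered.

Isolating the second factor requires preserving the first. Therefore add C53 at 30 minutes, between Golgi arrival and lipidation. Image both schedules at your dose, since the transport block is inconsistent across labs.

Writing "proton flow is proven essential" would overreach. If transport survives and the signal falls, write "C53 prevents lipidation, probably by blocking proton flow."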